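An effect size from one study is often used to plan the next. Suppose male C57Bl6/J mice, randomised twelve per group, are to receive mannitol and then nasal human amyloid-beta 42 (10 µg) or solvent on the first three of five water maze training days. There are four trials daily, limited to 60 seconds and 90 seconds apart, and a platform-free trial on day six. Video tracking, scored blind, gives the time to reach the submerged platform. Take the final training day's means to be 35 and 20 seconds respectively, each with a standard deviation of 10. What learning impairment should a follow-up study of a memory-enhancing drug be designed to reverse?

Escape latency falls as a mouse learns where the platform is, but it also depends on swimming speed. Could the treated mice simply be slower? To take 35 seconds instead of 20 over the same route, they would have to swim about 40% more slowly. That would be a gross motor deficit, which is unlikely two days after the last small nasal dose and would be obvious in the tracks already recorded. Mannitol, handling and the trial schedule are shared by both groups.

The impairment to reverse is therefore 15 seconds of final-day latency, or 1.5 standard deviations. With twelve mice per group, its 95% confidence interval is roughly 7 to 23 seconds.

At 80% power and a two-sided 5% significance level, detecting complete reversal takes about nine mice per group. A drug is more likely to give partial rescue, and detecting half the deficit, 7.5 seconds, takes about 29 per group. The follow-up should compare amyloid plus drug with amyloid plus vehicle at that larger size, keeping a solvent group to confirm the deficit.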